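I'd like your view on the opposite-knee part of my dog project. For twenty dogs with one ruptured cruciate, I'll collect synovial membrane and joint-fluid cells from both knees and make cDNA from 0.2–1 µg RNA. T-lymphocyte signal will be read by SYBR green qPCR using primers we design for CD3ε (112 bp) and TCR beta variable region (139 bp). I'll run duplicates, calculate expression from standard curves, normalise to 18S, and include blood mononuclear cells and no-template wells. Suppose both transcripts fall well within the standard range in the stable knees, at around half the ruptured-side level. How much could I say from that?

I'll start with the needle and biopsy, which also collect blood and its T cells. Slight bleeding could matter in a cell-poor fluid pellet, but is less likely to explain a solid membrane signal, so I'd rinse the tissue and flag bloody taps.

Extraction also carries over genomic DNA, and SYBR green reports any double-stranded product. Primers within one TCR variable exon could therefore amplify DNA from any cell while no-template wells stay clean. However, to explain your whole result, that background would have to rival CD3ε message too, which intron-spanning primers make unlikely. I'd design them that way, use DNase, and check no-reverse-transcriptase wells and melt curves. Genuine expression of both transcripts by synoviocytes or macrophages is implausible.

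Finally, the fivefold range of RNA input should largely cancel against 18S, provided reverse transcription is random-primed and linear.

I'd conclude that the stable knees contain T-lymphocyte transcripts at about half the ruptured-side level relative to 18S, which is good evidence that T cells are present without overt instability. That doesn't mean half as many T cells per joint. Calling the level abnormal would need knees from healthy dogs, and linking it to later rupture would need follow-up.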